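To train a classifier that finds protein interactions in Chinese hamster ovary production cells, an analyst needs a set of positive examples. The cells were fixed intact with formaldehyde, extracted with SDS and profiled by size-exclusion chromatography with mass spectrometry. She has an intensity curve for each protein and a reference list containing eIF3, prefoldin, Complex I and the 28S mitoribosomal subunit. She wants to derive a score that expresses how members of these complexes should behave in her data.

Two of the reference complexes lie in or project into the mitochondrial matrix, where fixation adequate for the cytosol may fail. The consequences follow from how a curve forms.

In SDS, each protein molecule is either free or covalently attached to something. If f is the attached proportion, its normalized curve is f × L + (1 − f) × M, where L is the linked profile and M is the monomer profile. Predicting from assembled mass assumes that f is near one and that linking spans the complex. For 28S proteins and most of Complex I, M can dominate even after 30 minutes of 6% formaldehyde.

Because f depends on local conditions, each compartment needs its own test. Titrate fixative by immunoblot, looking for tubulin mainly beyond dimers and GAPDH mainly no bigger than tetramers. Above all, supplement these cytosolic markers with a known complex from every compartment being scored.

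Because heat lowers f, extract in 4% SDS at no more than 37 °C, separate in 0.2% SDS, and reverse at 95 °C afterward. Calibrate in that running buffer, since unfolding changes size. A 1,000 Å column spans approximately 8 kDa to 2 MDa.

As f approaches zero, apparent peak mass divided by monomer mass approaches one. Calculate this ratio for every peak, and discard those at about two or below, plus void peaks, whose size is unresolved.

Then score each complex by its median pairwise Pearson correlation, keeping peak position in view. Similar monomers have similar M curves, so correlation alone would teach the classifier that equal size means interaction.

Finally, run a native extract. Complexes intact there but monomeric here probably lacked links. Remove them from this training set and study them natively. Different doses or NHS-diazirine chemistry remain unproven remedies. The native comparison also tests whether the matrix pattern, which has only narrow support in human cells, holds in hamster cells.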